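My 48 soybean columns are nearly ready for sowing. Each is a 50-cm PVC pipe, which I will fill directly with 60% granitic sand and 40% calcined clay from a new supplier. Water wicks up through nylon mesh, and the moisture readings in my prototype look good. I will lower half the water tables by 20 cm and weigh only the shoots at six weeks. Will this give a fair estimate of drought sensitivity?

Filling the pipes directly puts your mix against bare PVC, where wick-watered soybean can become stunted and shallow-rooted, controls included. Fit all 48, plus any borders, with open-bottomed polyethylene sleeves so the mix still meets the mesh. The evidence is narrow and the cause unknown, so compare shoot mass and root depth in replicated sleeved and unsleeved pipes before ever skipping this.

Your new clay also needs checking. Grow soybean to maturity in it first, because a product that wicks well can still cause leaf necrosis or early death.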